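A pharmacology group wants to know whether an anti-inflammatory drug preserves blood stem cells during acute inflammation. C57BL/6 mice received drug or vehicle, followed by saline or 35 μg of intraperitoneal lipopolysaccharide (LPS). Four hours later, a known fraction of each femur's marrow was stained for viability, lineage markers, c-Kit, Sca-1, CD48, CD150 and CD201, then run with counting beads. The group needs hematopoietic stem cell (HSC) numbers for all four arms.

Suppose a femur holds N live, single Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ cells. You stain a fraction f of its marrow, add B beads and acquire a fraction q of the tube. You record H = Nfq cells and b = Bq beads, so:

N = (H ÷ b) × B ÷ f.

If a fraction p of these cells stains for CD201, requiring that marker gives Np. Therefore:

Apparent LPS/saline ratio = (N_LPS ÷ N_saline) × (p_LPS ÷ p_saline).

Without drug, the first factor stays near one at four hours. The second drops because HSCs markedly downregulate CD201. Halving p would mimic losing half the cells, and a drug that merely maintained expression would appear to rescue them. Substituting CD201 for Sca-1 introduces the same bias.

Compare N across arms with identical gates. Separately report p, CD201 intensity, Np and N(1 − p), setting positivity with a fluorescence-minus-one control.

Evidence for a stable N is limited to this dose, time and strain, so overlay Sca-1 and c-Kit across arms to check for shifts. Showing preserved function requires transplantation.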